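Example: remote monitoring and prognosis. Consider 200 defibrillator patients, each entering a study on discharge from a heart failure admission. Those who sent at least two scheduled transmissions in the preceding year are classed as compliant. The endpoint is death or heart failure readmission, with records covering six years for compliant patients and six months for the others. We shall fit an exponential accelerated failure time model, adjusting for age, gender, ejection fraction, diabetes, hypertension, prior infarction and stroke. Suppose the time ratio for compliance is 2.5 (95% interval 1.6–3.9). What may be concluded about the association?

Follow-up lasts six years in one group and six months in the other, while the exponential model assumes a constant event rate. After a heart failure admission, risk is highest in the first few months and then falls. Non-compliant patients are observed only during that dangerous period, whereas compliant patients also contribute years of quieter time.

Could this produce a ratio as large as 2.5? As a rough illustration, give both groups identical prognoses, with 0.7 events per patient-year for six months and 0.2 thereafter. The non-compliant group shows a rate of 0.7, while the compliant group averages about 0.28 over its time at risk. The fitted time ratio is about 2.5 with no real difference at all. Covariate adjustment does not repair this, and the confidence interval assumes the model is right.

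The result therefore does not establish an association. Censor both groups at six months and compare them with Kaplan–Meier curves and an adjusted Cox model. Any comparison beyond that requires longer records for the non-compliant patients.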